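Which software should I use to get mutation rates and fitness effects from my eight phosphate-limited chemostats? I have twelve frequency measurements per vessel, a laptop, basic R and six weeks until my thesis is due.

I'd stay in R and fit a small deterministic mutation and selection model with optim(). It runs in seconds, and you could have results within a week. I'm assuming that you tracked one class of mutant, such as a reporter amplification, rising from near zero.

Write a loop that, each generation, converts a fraction u of the ancestors to mutants, multiplies the mutants by 1 + s and renormalises. Calculate generations as hours times dilution rate divided by ln 2. Fit log10(u) and s by least squares on arcsine square root frequencies, or by binomial likelihood for colony counts. Try several starting values, with log10(u) from -8 to -3 and s from 0.02 to 0.3, and include the assay background from your controls.

Fit each vessel separately, plot the curves over the data, and report means and 95% confidence intervals across the eight vessels. The steepness of the rise gives s and its timing gives u, so u will be much less certain. Mutants in the inoculum also bring the rise forward, so refit with the highest plausible starting frequency and report the difference. If curves plateau early or fall, other adaptive lineages are probably competing, so fit the initial rise and state that limitation.

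The deterministic model is reasonable when population size times u is well above one, as it often is in chemostats. If yours is near or below one, add rbinom() sampling to the loop and fit with the abc package, allowing another week. If your measurements are of a neutral marker, use that simulation approach with mutations arising in both backgrounds. For thousands of barcoded lineages, use FitMut2. SLiM and Python's sbi suit more elaborate models, but I wouldn't learn them on your deadline.

Before fitting the real data, simulate eight noisy vessels at your twelve time points and check that you recover the known values. That catches bugs and gives you a validation figure for the thesis.

If s comes out near 0.1, a loop with discrete generations can fit chemostat data well yet overestimate u severalfold, because u absorbs errors in timing. The factor depends on your setup, so allow a few days to simulate your chemostat from inoculation in deSolve, with mutation, phosphate-dependent growth and washout, using values near your estimates. Fit those curves with your loop, then divide your real u by the ratio of fitted to true rate, reporting both versions.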